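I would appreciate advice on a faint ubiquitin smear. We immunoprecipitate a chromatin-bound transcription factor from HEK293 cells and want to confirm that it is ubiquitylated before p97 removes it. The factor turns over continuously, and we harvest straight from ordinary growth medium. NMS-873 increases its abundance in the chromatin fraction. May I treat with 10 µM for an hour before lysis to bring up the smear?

Yes, go ahead. Inhibitor pretreatment can backfire when a later stimulus calls for a sudden burst of ubiquitylation, probably because free ubiquitin has already been tied up. Your factor turns over continuously and you apply no stimulus, so there is no burst to lose. Blocking removal is the usual way to enrich such conjugates.

Treat parallel dishes for an hour with vehicle or 10 µM NMS-873, and include an MG132 dish if you also want to examine proteasomal turnover. Lyse under denaturing conditions with N-ethylmaleimide, dilute, and digest with nuclease. Immunoprecipitate the factor alongside a control IgG, then blot for ubiquitin and the factor itself. Divide the smear by the recovered factor and express that ratio relative to vehicle.

An increase supports p97-dependent clearance of the ubiquitylated form, which chromatin abundance alone could not show. Experience with these inhibitors varies from lab to lab, so confirm enrichment against the vehicle lane in your first run, then proceed to replicates.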